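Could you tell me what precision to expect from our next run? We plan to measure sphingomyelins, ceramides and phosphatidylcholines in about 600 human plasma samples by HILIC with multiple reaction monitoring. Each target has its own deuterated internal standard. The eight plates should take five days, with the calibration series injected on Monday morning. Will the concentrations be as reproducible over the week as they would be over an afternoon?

They may well be less reproducible. Slopes in these assays are generally stable, but they can drift in large batches, most often for sphingolipids, and a matching deuterated standard does not guarantee protection. If the response ratio climbs 15% by Friday, Monday's curve will put Friday's samples about 15% high. Pooling several curves would leave that trend intact.

I would organize the week this way:

1. Give every 96-well plate at least one calibration curve, with the curves evenly spaced among the samples.
2. Distribute six pooled plasma quality controls (QCs) through each plate.
3. For each lipid, plot the slopes and the QC analyte/standard area ratios against injection order.
4. Calculate the QCs from both the first curve and the nearest one, and compare their coefficients of variation (CVs).

Using the nearest curve can roughly halve the multi-day CV for sphingomyelin d18:1/18:1 against its d7 analogue, though your other lipids may gain a different amount.

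If slopes and QCs both stay within replicate scatter, keep one curve. If only the slopes move, inspect the calibrators. If both move together, report each sample from the curve injected closest to it.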